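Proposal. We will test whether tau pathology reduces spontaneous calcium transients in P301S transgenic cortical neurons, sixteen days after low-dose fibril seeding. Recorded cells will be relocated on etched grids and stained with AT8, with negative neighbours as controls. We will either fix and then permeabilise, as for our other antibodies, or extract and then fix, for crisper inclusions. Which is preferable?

Review. The second option gains contrast by discarding part of the specimen. Treatments of that kind disrupt the least stable associations first, and the outcome is easily mistaken for the native state. In blue-native gels, for instance, the dye can detach the head of ATP synthase, so that an assembled enzyme is recorded as incomplete.

Your detergent would leave dense aggregates but clear soluble phospho-tau, so neurons with early pathology could be recorded as healthy. If they are impaired too, you would underestimate the effect and might dismiss it.

I favour fixing first, since extraction can wipe out widespread seed-induced AT8 signal. The evidence is limited and inconsistent between labs, so make the choice conditional on a pilot of seeded and unseeded P301S cultures in detergent-free 4% paraformaldehyde. Should AT8 separate them, score inclusions, early pathology and apparently unaffected cells blind, trying the unseeded 95th to 99th percentiles as provisional thresholds. Should it be high in both, classify by MC1, pFTAA or extraction, without the early category. Under either outcome, compare transients in inclusion-negative neighbours with those in unseeded P301S neurons.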